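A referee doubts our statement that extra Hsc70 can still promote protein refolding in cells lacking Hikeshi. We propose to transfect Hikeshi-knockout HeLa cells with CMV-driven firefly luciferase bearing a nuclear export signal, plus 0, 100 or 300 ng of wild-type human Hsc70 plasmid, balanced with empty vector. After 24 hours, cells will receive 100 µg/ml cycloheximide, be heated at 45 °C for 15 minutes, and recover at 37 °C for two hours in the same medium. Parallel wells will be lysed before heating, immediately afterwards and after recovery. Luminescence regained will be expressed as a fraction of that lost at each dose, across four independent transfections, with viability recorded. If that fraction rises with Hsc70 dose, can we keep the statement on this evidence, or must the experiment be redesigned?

Hikeshi carries Hsc70 into the nucleus during heat stress, so my first concern is whether the extra chaperone can reach its substrate in the knockout. The export signal puts luciferase in the cytoplasm, where Hsc70 needs no carrier. Any reporter stranded in the nucleus or sent to peroxisomes would be less accessible, which would tend to blunt a dose response. The design therefore tests the statement, though it says nothing about nuclear refolding.

At transfection, empty vector balances the DNA, but Hsc70 plasmid could still change how much luciferase is made. Each dose has its own preheating value, so a simple difference in expression cancels.

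During heating, extra Hsc70 might keep some enzyme active. That would inflate raw recovery, but I am subtracting the signal left immediately afterwards and dividing by what was lost. It might also keep unfolded enzyme from aggregating or being degraded. Does that undermine the claim? I don't think so, because that enzyme must still go from inactive to active to be counted, and keeping it able to do so is part of promoting refolding.

During recovery, new luciferase could mimic repair, but cycloheximide at 100 µg/ml is present throughout. It also prevents synthesis of heat-induced Hsp70. Cells could die or detach unequally before lysis, but the recorded viability would expose a difference large enough to explain the trend. I would need wild-type cells to claim that refolding is as efficient as normal, whereas the statement only says that Hsc70 can still promote it.

I am confident that a consistent rise across the four transfections would support that. I would run the experiment as designed and keep the statement, specifying that the refolding measured is cytoplasmic.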